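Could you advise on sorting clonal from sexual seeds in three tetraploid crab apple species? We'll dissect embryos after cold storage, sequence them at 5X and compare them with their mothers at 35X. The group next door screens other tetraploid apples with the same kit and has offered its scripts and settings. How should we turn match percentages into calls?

Those settings describe somebody else's positives, and limits learned on one population can shut out real members of another. Microscopists meet this with mast cells: a class that is bright in culture is inexplicably dim in skin, so culture settings can miss it. Your missing class would be clones from a low-scoring mother, misread as having a father.

Some apple genotypes match themselves badly in shallow sequencing, even with the same ploidy, coverage and kit as normal relatives. We don't know why. So take the scripts, but put one to three 5X replicates of every mother through with her embryos. Downsampling her deep reads won't capture library variation. Plot replicate scores by mother before setting fifth-percentile cutoffs, and give any low group its own.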